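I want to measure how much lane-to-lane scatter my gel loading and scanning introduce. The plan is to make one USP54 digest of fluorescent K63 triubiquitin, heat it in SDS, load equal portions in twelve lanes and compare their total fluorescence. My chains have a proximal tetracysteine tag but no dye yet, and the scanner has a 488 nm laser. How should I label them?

You might worry about digestion continuing while you load, but heating in SDS prevents that.

The natural label for your tag is FlAsH, which raises the question of a dye disturbing the enzyme it is meant to watch. FlAsH does slow USP54, perhaps through thiol binding, and it may well do so in your tube. That misleads people when their answer depends on how much chain was cut in a given time.

Your answer depends only on whether identical samples give identical signals. All twelve lanes come from one stopped mixture, so whether much or little was cleaved, they have the same composition.

Label with FlAsH in the ordinary way, with the tag reduced. Scan below saturation, subtract background, sum the bands in each lane, and report the standard deviation of those totals divided by their mean.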